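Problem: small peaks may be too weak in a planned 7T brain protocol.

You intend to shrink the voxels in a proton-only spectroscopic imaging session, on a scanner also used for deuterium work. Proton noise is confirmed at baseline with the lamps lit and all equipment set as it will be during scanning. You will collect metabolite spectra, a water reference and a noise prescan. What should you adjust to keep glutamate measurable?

**Consider the room.** During deuterium imaging at about 46 MHz, lighting can add receive noise, which falls when the main lighting breaker is turned off. That knowledge comes from one 7T installation with a head coil, and an ordinary switch is probably less effective. Your session, however, uses only protons, and their noise is already at baseline under the actual scanning conditions. Cutting the lighting supply has no excess to remove.

**Consider the voxel size.** With other factors equal, signal-to-noise ratio scales with voxel volume and with the square root of acquisition time. Halving the volume therefore takes about four times as long to recover the same ratio. This is the trade-off that matters most for your protocol.

**Take the usual steps.** Position the head carefully, shim the region, calibrate the transmit power and adjust water suppression. Choose the smallest voxel that your available scan time supports. Leave the lighting as planned, and acquire the prescan, water reference and spectra normally.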